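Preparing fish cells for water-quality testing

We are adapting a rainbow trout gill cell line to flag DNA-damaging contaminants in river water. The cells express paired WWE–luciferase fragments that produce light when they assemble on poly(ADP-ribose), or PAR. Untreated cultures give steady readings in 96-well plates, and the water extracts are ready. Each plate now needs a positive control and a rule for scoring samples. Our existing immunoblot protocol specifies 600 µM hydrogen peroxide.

Borrowing the immunoblot dose is customary, but hundreds of micromolar peroxide can suppress this reporter's light and make a sound plate fail.

1. Seed sensor cells and matched nonbinding R163A WWE cells a day early, with about eight replicates per condition. The mutant reveals effects unrelated to PAR binding.
2. Expose both to twofold peroxide dilutions from 200 down to about 3 µM for 30 minutes. The provisional window is only 12.5–50 µM. It comes from one human line, so trout cells need their own curve.
3. Exchange the medium for medium with 150 µg/mL D-luciferin and measure four minutes later. Consistent timing keeps wells comparable.
4. Divide each treated mean by that line's vehicle mean, since baseline brightness can differ.
5. Adopt a dose below the peak that raises only the sensor. This leaves a margin against suppression. Check its specificity by lowering the signal with a PARP inhibitor and raising it with a PARG inhibitor.
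6. Test extracts on both lines. Dilute and retest any that darken both, because interference can conceal a PAR response.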